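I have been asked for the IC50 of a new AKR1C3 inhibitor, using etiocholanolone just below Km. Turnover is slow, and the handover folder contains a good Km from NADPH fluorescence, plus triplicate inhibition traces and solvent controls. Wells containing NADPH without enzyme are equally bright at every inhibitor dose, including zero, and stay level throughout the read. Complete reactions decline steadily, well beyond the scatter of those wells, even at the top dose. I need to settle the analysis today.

My first question is whether these slopes really represent turnover. A good Km would not settle that. When a slow reaction meets an inhibitor that dims NADPH, as indomethacin does, the remaining slope can be so small that blanks lose signal faster. Net rates then turn negative, no recalibration rescues them, and I would have to stop the reactions and quantify product by chromatography and mass spectrometry.

Here, though, NADPH is just as bright with the compound as without it, and even the most inhibited reaction clearly outpaces its blank. The compound is not quenching, and the rates are measurable. I will use the fluorescence data.

I will take the initial linear rate of signal loss in each well and subtract that of its matched blank. Dividing by the corrected solvent-control rate and multiplying by 100 gives percent activity. Then I will fit activity = 100/[1 + ([I]/IC50)^h], letting the slope factor h vary, and report the IC50 with the enzyme, substrate and NADPH concentrations.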